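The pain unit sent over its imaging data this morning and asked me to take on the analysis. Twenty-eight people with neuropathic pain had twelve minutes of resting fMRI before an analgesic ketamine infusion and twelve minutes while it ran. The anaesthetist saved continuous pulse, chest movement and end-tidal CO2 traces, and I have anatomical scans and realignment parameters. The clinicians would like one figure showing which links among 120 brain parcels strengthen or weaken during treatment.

I should include spatial independent component analysis (ICA) in the denoising and draw that figure both with and without it. Under ketamine, a map dominated by increases after tissue or physiological regression can become dominated by decreases after ICA. Even the increases may fall on largely different links. The anaesthetist's traces cannot protect me on their own, because drug-related artefacts with spatial structure can outlast regression and pass for connectivity.

I start by decomposing every run and letting FIX label the noise. I then review the spatial maps, time courses and spectra myself, for infusion runs as well as baselines.

Since ICA misses global fluctuations, my main model fits everything at once: noise components, 24 motion terms, cardiac and respiratory phases, heart rate, respiratory volume and end-tidal CO2. I high-pass images and regressors identically at 0.01 Hz. Three comparison models pair the motion terms with physiology alone, with white matter and cerebrospinal fluid alone, or with ICA alone.

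The main model spends many more degrees of freedom, so it needs a control. I scramble the Fourier phases of every ICA and physiological regressor until each copy has |r| < 0.1 with its source, and append the copies to the tissue model. Should these meaningless regressors reproduce the ICA pattern, I will suspect indiscriminate signal loss. Should the tissue pattern remain, their number does not account for the difference.

Within each model, I test atanh(r_infusion) − atanh(r_before) across patients, controlling the false discovery rate. I count strengthened and weakened links, record their overlap between models, and check against network dual regression, which tends to be steadier.

The clinicians will see agreeing links marked robust and all others marked pipeline-dependent. Unless the traces and motion estimates show little disturbance, the ICA panel goes first. Evidence for that preference is limited, and ICA can overclean, so the caption will describe BOLD changes under each stated clean-up.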